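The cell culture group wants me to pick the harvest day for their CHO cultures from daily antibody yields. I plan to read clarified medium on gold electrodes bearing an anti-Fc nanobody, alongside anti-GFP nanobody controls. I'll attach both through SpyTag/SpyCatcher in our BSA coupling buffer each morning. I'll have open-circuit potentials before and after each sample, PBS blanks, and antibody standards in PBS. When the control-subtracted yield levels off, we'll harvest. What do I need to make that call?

I need a control that stays still as the medium's protein content changes. Nontarget proteins raise the potential of anti-GFP gold despite BSA, even when they appear to wash off. Aging cultures release more host proteins, so a control shift could distort my yield curve and move the apparent plateau. If antibody binding lowers the potential, subtraction would count a control rise as extra product. Flat PBS blanks would tell me nothing about this.

My first remedy to try is an overnight soak of both electrode types at 4 °C in 10 nM lysozyme in 1× PBS. Its support comes from viral proteins in buffer, so I'll check it using late spent medium from cells that make no antibody.

1. I'll rinse one newly coupled batch with coupling buffer and 1× PBS, and divide it among immediate use, overnight PBS and overnight lysozyme.
2. Each electrode gets a 1× PBS wash and 15 minutes in a 1× PBS blank, followed by a wash and baseline in 0.001× PBS. Several rounds will show the normal scatter.
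3. The antibody-free medium goes on at physiological ionic strength for 15 minutes at room temperature, with mixing every 5 minutes. Another wash and reading in 0.001× PBS follows.
4. I'll plot sensing and control responses separately, since both should be quiet here, and then spike in antibody to see that the sensors respond.
5. Fresh controls that stay within the scatter need no soak. Otherwise I'll take PBS if both soaks cure the shift, or lysozyme if it alone does. Drifting blanks, or failure of both soaks, would send me to layer stability and other blockers.

With the preparation settled, I'll put the detection threshold three standard deviations beyond the average control response, calibrate on identically treated electrodes, and dilute samples into the calibrated range. I'll call the harvest when yield levels off while the controls remain steady.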